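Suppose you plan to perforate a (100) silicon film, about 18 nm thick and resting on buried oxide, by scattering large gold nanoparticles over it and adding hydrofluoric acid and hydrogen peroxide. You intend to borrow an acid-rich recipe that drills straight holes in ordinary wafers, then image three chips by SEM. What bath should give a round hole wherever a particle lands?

An etched opening records its particle's path, so sideways travel turns a hole into a slit. Excess HF does not prevent this. Even in 19 M HF, 155 mM peroxide sends 200 nm gold across 18 nm silicon, cutting slits under 10 nm wide and up to micrometers long. Round pores are unreliable at 40 or 80 mM but consistent near 20 mM, although some tracks remain. It follows that you should hold the HF there and cut the peroxide. With full HF precautions, use fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume.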